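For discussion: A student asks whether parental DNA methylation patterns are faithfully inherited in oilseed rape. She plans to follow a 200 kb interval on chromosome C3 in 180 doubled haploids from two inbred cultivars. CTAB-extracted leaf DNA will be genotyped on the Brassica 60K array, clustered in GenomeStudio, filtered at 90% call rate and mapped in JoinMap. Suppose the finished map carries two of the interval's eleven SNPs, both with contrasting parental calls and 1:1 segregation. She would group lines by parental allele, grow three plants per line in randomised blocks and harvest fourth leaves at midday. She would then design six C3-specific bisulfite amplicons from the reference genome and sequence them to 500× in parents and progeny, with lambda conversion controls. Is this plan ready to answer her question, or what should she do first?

Two markers would normally be enough to follow 200 kb, since recombination within it should be rare and doubled haploids are homozygous. Matched leaves and harvest times limit developmental variation, lambda checks conversion, and 500× is ample depth. What I keep wondering is why the other nine SNPs are missing.

They may simply be monomorphic, which would be unremarkable between two cultivars. But routine clustering and filtering assume a diploid in which each locus is present once in both parental genomes. Oilseed rape is an allotetraploid whose similar A and C subgenomes exchange segments, leaving deletions and duplications. If one parent lacks part of this C3 interval, probes there could fail in about half the progeny, and the 90% filter would silently discard the evidence.

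Do the two survivors rule that out? I don't think so. They could lie outside the affected segment, or give contrasting calls because the probes also detect the related A-genome copy. A deletion or exchange can itself segregate 1:1, so that ratio offers little reassurance.

The consequence would be serious for this question. Primers designed as C3-specific from the reference could fail in one parental class or amplify the related copy, especially after bisulfite conversion reduces sequence complexity. Apparent methylation would then track parental allele beautifully, although she would be comparing different loci. Neither deeper sequencing nor conversion controls would correct that.

Before designing amplicons, she should inspect the unfiltered calls, cluster plots and signal intensities for all eleven SNPs in parents and progeny. If the nine are monomorphic with normal intensity, or fail sporadically, she can proceed. If neighbouring probes fail or shift together in one parent and about half the lines, she should establish the interval's structure by sequencing the parents and target only shared C3 sequence. I can't say a rearrangement is likely, but I'm confident the risk justifies checking data she already has.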